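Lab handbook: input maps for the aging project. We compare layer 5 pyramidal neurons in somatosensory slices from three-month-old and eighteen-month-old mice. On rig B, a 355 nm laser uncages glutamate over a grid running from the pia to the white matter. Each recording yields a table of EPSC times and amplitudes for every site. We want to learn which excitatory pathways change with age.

An EPSC enters that table when released glutamate makes a connected neuron spike. The same glutamate fires parvalbumin (PV) interneurons sooner, and they appear to cancel some of those spikes. Ordinary maps thus read low by an amount that differs between layers and possibly between ages. We suppress PV cells briefly with light, because blocking GABA-A receptors makes slices epileptiform.

1. Give PV-Cre mice Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing. Inspect fluorescence across the grid, because the virus reaches only 0.5–1 mm.
2. Run room-temperature ACSF with 100 µM MNI-glutamate, 50 µM D-AP5 and 2 mM each of calcium and magnesium, which keeps recurrent activity low.
3. Use cesium gluconate at about −60 mV to isolate EPSCs. This alone does nothing for lost presynaptic spikes.
4. Begin with 50 mW pulses of 0.3–0.8 ms at 100 µm spacing. Flash every 5 seconds in pseudorandom order so sites can recover.
5. Send full-field 593 nm light through the yellow-reflecting, UV-passing dichroic, from 7 ms before to 60 ms after each pulse. Confirm cell-attached that labeled PV cells stop spiking, since everything else depends on this.
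6. Acquire yellow-on and yellow-off maps so each neuron is its own control.
7. Add up EPSCs with 3–25 ms onsets, which excludes direct responses. Remove background by subtracting spontaneous rate × mean amplitude × 22 ms.
8. Check near −5 mV that yellow light cuts IPSCs starting at 2–10 ms, by roughly half, and largely spares later ones. EPSC rates should settle within about 10 ms, or polysynaptic firing may be contributing.
9. Compare ages using yellow-on maps, normalizing only with spike counts taken under the same light. List on/off ratios by layer and age, because the effect is not well established.
10. Call the results lower bounds, since some PV cells lack opsin, other interneurons still fire and slicing cuts axons.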